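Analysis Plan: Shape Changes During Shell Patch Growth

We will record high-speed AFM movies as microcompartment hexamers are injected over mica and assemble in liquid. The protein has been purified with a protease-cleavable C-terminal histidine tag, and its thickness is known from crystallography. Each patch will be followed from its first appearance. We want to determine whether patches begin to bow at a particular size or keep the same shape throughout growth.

The primary analysis will use protein with its tag, linker and protease site intact. Cleavage can prevent adsorption, and compensating with magnesium and more protein can yield flat sheets. Faster imaging would not recover a bend suppressed by adhesion, so we could wrongly conclude that shape never changes. A flexible cationic tag probably permits bending by holding the patch slightly off the mica. We will identify the tagged face from the structure and treat it as the likely underside.

Recordings will begin at pH 6.5 in phosphate or MES, without divalent cations, so that partly protonated histidines provide attachment. We will start with 50–100 ng and adjust in small steps for our cell, aiming for separate islands. If nothing binds, we will lower the pH to 6.0 or add a little protein before trying magnesium. Assembly will be followed for up to about an hour, with time and monovalent salt adjusted as needed. Glutaraldehyde will be omitted because it can disrupt sheets.

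Each frame will be levelled against bare mica. A layer height exceeding the crystallographic thickness by around a nanometre will be considered consistent with tethering. For each patch, we will extract cross-sections, calculate slope as arctan(rim rise / horizontal distance), and plot slope against patch width through time. Frames minutes apart will not be averaged, since patches remodel. Resolved subunits will not be required, as that could exclude curved patches.

Relief well below one protein thickness will count against stacking, and bowing in isolated patches will count against crowding. If material permits, we will repeat the recordings with another linker or a short lysine tag, and test whether a related protein with the same histidine tag stays flat.

These controls matter because the approach rests on one protein family and its mechanism is not settled. Persistent flatness remains a possible outcome, and our conclusions will apply to growth on mica.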